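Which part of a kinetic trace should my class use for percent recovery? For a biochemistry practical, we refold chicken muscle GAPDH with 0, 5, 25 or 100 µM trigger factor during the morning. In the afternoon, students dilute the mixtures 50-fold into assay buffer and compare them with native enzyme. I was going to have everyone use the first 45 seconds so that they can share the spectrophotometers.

Have them use the steepest sustained straight section of each trace, and book more instrument time. Trigger factor can hold subunits that are almost fully folded. After dilution it keeps rebinding them, slowing their assembly into active tetramers. The more chaperone there is, the more a 45-second read misses, so your class could wrongly conclude that it blocks folding.

Try the 100 µM sample yourself beforehand. Upward curvature can persist past ten minutes, so provisionally allow 30–60 minutes and continue until the slope has stopped growing.

Students should use equal enzyme amounts and plenty of substrate, start recording at once, and choose a separate fitting window for every curve. Percent recovery is 100 times the sample's steepest slope divided by the native enzyme's steepest slope, with the blank subtracted from both. This includes subunits that were ready to assemble. If substrate runs low or product builds up during the lag, the answer is only a minimum.

The evidence for this behavior is narrow, so check that your preparation's lag lengthens with chaperone and is much shorter than refolding itself.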